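Dear student,

Yeast biologists use azide to ask whether movement inside cells needs ATP. Added directly to a growing culture, it slows particles far more than it does after a sugar-free wash, probably because it acidifies the cells more. A seemingly neutral preparation step changes the answer.

Bacteriologists meet something similar when counting Pseudomonas aeruginosa. Brief handling in phosphate-buffered saline can sharply reduce colonies on rich agar with triclosan, although the cells are alive. The reason is unknown, but again the measurement depends on the route taken to it.

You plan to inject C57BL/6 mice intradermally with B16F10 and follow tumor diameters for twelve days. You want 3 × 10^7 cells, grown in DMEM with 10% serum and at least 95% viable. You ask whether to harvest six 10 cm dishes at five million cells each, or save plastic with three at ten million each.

Those options give the same total by different routes. Density is your preparation step, and tumor growth is the measurement that inherits it. Ten million cells overcrowd such a dish, and crowded B16F10 cells form tumors less well, probably because they become more differentiated. You would save three dishes and risk mice with nothing to measure. Unlike a brief wash, this exposure can happen throughout expansion, so attending to the last step isn't enough.

Take the six dishes, and stay under 80% confluence, about six million cells, at every earlier passage too. Be pleased with a gray or white pellet. A black one points to overgrown, dendritic cells, and good viability doesn't redeem it. Throw that culture out and begin again from the freezer.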